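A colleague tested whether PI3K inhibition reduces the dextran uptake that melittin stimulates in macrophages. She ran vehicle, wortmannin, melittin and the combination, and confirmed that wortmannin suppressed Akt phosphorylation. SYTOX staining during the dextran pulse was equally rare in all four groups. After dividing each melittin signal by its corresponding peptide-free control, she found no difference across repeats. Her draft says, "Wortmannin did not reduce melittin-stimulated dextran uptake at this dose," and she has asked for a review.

Her sentence can stand. An unchanged signal becomes suspect when an inhibitor and a pore former together injure cells, since dye entering damaged cells could mask a real block. That would call for retesting with less peptide. Her SYTOX measurements included the combination during the pulse, however, and showed no extra permeabilization, so added injury does not explain the result. The drug was active and the denominators were appropriate. She should report the paired comparison with its uncertainty and proceed with the draft.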